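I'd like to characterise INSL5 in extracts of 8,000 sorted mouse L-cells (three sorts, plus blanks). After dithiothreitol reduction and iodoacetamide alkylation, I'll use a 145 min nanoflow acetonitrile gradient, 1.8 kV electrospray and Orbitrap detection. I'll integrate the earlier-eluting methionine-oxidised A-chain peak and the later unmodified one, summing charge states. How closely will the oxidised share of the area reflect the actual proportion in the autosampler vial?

The oxidised share of the area should be a good approximation to the proportion in the vial, provided both peaks are well above background and within the linear range.

Electrospray can oxidise methionine, so it is natural to wonder whether the source creates some of your oxidised signal. However, spraying happens after separation. Methionine sulfoxide makes the A chain more polar, so molecules that were already oxidised elute earlier. Any molecules oxidised at the emitter have travelled through the column unmodified, and their +15.995 Da signal appears at the retention time of the unmodified chain. They cannot contribute to the resolved earlier peak that you are integrating.

The only remaining effect of source oxidation is to remove a little signal from the unmodified peak, and at 1.8 kV with a stable spray that should be small. As a rough illustration, if the vial contained 20% oxidised chain and the source converted 2% of the remainder, you would measure 20/(20 + 78.4), or 20.3%. You can see the extent of this in your existing data by looking at the oxidised mass trace directly beneath the later peak.

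The two forms differ by one oxygen atom and carry the same alkylated cysteines and basic sites, so their responses should be similar, although not identical. Summing charge states takes care of any shift in charge distribution. Use the same isotope peaks and mass tolerance for both forms, and include both parts of the early peak if the sulfoxide diastereomers separate.

Calculate the early area divided by the sum of the early and late areas for each sort, and report the three values with their mean and range as the approximate fraction of A chain oxidised in the injected extract.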